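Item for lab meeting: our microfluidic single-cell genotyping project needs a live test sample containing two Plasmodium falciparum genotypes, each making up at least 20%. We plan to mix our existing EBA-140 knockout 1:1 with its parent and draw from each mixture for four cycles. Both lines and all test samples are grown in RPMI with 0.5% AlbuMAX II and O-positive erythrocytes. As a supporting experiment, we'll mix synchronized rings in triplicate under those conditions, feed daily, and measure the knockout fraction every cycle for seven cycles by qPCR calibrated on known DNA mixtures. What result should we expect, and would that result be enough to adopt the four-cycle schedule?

The schedule fails if a 1:1 mixture drifts beyond 4:1 within four cycles. That requires one line to multiply at less than about 0.71 times the rate of the other, a disadvantage of 29% per cycle. By comparison, a 5% disadvantage leaves the slower line at 45% after four cycles, a 10% disadvantage leaves 40%, and even 20% leaves 29%.

EBA-140 binds glycophorin C, one of several partly redundant invasion routes, and laboratory parasites grow well without it in ordinary erythrocytes. A cost approaching 29% is therefore unlikely, although clonal history could shift growth modestly in either direction. Serum or unusual red cells might change the balance, but the competition and the test samples use the same medium and cell type, so the relevant fitness difference is the one being measured.

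Measurement error is also small beside the margin. A calibrated qPCR error of 0.3 amplification cycles moves a 50% estimate by about five percentage points, and seven time points in triplicate constrain the trend more tightly. Random drift is negligible when each passage carries many thousands of parasites.

Stage differences could be larger, because qPCR counts genomes, the device counts cells, and a mature schizont holds roughly twenty genomes. However, the lines start as synchronized rings, and even a two-hour difference in cycle length accumulates to only eight hours over four cycles. That fits within the roughly day-long period before DNA replication, so routine ring-stage sampling keeps genome and cell fractions close.

The expected result is a knockout fraction that stays near half or drifts gradually, probably remaining within about 35–65% at cycle four. There is little risk of either genotype falling below 20%, and the experiment checks this directly with three cycles to spare. That result would be enough to adopt the four-cycle schedule as planned.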